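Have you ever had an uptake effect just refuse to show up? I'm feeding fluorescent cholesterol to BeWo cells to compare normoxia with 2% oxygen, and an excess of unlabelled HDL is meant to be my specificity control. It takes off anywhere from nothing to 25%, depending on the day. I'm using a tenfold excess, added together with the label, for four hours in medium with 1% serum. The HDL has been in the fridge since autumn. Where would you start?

I'd start with how the label is delivered. If it goes in as free fluorescent cholesterol, unlabelled HDL isn't a true competitor. It binds the probe, delivers some and accepts some back, while much of the uptake is passive. A variable 0 to 25% is unsurprising. 22-NBD-cholesterol in particular can bypass HDL and hide SR-BI activity. That varies between labs and cells, so if it's your probe, check it against the labelled HDL below.

To measure receptor-mediated uptake, use HDL carrying DiI or a BODIPY cholesteryl ester, with free label removed. Try 10 µg protein/mL for one to two hours, adding a 40- to 50-fold excess of unlabelled HDL 30 minutes beforehand. Even with labelled HDL, tenfold may not saturate the receptor. Replace the serum, which brings its own lipoproteins, with 0.5% fatty-acid-free BSA.

I'd also replace the HDL, since months in the fridge allow oxidation and aggregation. Keep the new batch dark with EDTA and use it within a few weeks.

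One normoxic plate should sort this out. Compare old and fresh HDL at 10- and 50-fold excess, alongside 1 to 10 µM BLT-1. If fresh HDL and BLT-1 both work, you have your assay. If neither does, check for free dye and confirm SR-BI expression, with knockdown as your fallback control.

For the real comparison, pre-equilibrate the medium at 2% oxygen, include competition at both oxygen levels, and normalise to cell protein, because hypoxia can change growth.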